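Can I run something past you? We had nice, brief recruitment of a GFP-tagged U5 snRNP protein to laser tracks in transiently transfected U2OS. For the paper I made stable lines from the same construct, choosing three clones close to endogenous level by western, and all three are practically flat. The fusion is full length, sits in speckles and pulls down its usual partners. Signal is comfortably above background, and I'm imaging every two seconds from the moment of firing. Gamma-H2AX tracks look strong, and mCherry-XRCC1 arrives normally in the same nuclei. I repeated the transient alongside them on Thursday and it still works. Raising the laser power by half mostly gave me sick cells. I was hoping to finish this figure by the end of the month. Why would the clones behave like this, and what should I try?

My best bet is that the transients are showing you surplus protein. Overexpression can outrun snRNP assembly, leaving a free pool that reaches tracks quickly. Near endogenous levels, most of the fusion is probably tied up in snRNPs and spliceosomes, so your clones may be giving the more physiological answer. Less likely, transfection stress itself boosts the response. With three clones agreeing and XRCC1 arriving normally, I'd return to the original laser power and make no more lines.

Start by plotting Thursday's fold enrichment against each cell's starting brightness. If recruitment disappears as cells approach clone brightness, dose is the likely explanation. Then transfect one clone with either an mCherry version of the protein or mCherry alone, and image GFP the next day. A stripe only with extra protein points to a displaced free pool, while a stripe in both implicates transfection. Nucleoplasmic FRAP is a quick cross-check, since surplus protein should recover faster.

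The clones could still have a small, real response, and I'd try two ways of exposing it this week. First, free the protein from its normal job, using 50 to 100 µM DRB to block transcription in one dish and 100 nM spliceostatin A to block splicing in another. Keep both to about an hour, since day-long treatment can deplete repair proteins. A stripe with both drugs, plus faster FRAP recovery, would support a limiting free pool, though not every spliceosome subunit responds this way. Separately, give a PARG inhibitor, such as 1 µM PDD00017273 for an hour, because brief recruitment of RNA-processing factors often depends on poly(ADP-ribose). Include DMSO and GFP-only controls, and test whether 1 to 10 µM olaparib abolishes any stripe, including the transient one. Average 20 to 30 cells per condition, measuring between speckles and normalising to undamaged nucleoplasm. Bleaching along the track can cancel a small gain, so look for a dip in the first frame.

For the deadline, also stain the endogenous protein in parental cells fixed when the transient signal peaks, with and without brief pre-extraction. If that shows tracks, lead the figure with it. If only overexpression or drugs produce them, show those beside the clones and describe the recruitment as conditional.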